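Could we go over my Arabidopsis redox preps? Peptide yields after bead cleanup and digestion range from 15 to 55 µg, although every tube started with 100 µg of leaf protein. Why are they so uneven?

My best bet is inconsistent bead capture or resuspension. Recovering 55 µg from 100 µg is reasonable, but 15 µg suggests a real loss. Assuming an SP3-style cleanup, I'd consider these causes in order.

1. Protein or beads are being lost during binding and washing. Bring every sample to the same volume, ideally 0.5 to 1 mg/ml, add 1 mg of freshly mixed beads, then add ethanol to 60%. Shake for ten minutes, let the magnet clear the liquid fully, and wash three times with 80% ethanol. Avoid pipetting the aggregates, which stick to tips.

2. Clumped beads are digesting unevenly. Remove the last wash without letting them dry hard, then disperse them in 100 µl digestion buffer with brief bath sonication. Use 2 µg trypsin at pH 7.5 to 8, shaking overnight at 37 °C, and pool the digest with one bead rinse.

3. The inputs weren't really equal. Leaf pigments and phenolics distort protein assays, and reductants inflate BCA readings. If your redox protocol includes TCA precipitation, pellets may also redissolve unevenly. Wash them with cold acetone, dissolve fully in SDS buffer and measure protein at that point.

4. The peptide readings are misleading. Stray beads and pigments affect absorbance, so clear the digests again and use a fluorescent peptide assay with a blank taken through the whole prep.

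The quickest way to separate these is one gel using your two best and two worst samples. Load equivalent fractions of input, dried binding supernatant if you kept it, and an SDS eluate of the digested beads. Unequal input Rubisco bands implicate the starting assay, protein in the supernatant means poor capture, and protein left on the beads means poor digestion. If all look alike, suspect lost beads or the peptide assay.

If the beads remain erratic, try S-Trap columns. Your existing digests may still be usable at equal peptide loading, but repeat the low ones if apparent oxidation tracks yield.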